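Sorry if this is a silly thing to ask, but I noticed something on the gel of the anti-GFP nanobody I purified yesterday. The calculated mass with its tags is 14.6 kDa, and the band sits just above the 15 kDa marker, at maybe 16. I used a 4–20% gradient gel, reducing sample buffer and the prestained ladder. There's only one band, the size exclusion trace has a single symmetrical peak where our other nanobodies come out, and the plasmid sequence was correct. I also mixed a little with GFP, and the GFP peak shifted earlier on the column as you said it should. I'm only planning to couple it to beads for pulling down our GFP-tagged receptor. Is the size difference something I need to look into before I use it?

No, you can use it as it is. A 14.6 kDa protein running at about 16 is well within normal for SDS-PAGE, because prestained markers are approximate and tags often slow small proteins a little. The correct sequence, single band, symmetrical peak and GFP shift together show that you have clean, functional nanobody.

For NHS-activated agarose, about 1 mg of nanobody per mL of settled resin is a good starting point. The main thing to watch is the buffer, since Tris and glycine compete with the coupling, and imidazole is best removed too. If your size exclusion ran in PBS or HEPES you're ready, and otherwise desalt into one of those at pH 7.5 to 8.

Wash the resin with cold 1 mM HCl if the supplier calls for it, add the protein promptly, and rotate for one to two hours at room temperature or overnight in the cold. Quench with 100 mM Tris at pH 8 for an hour, wash, and store at 4 °C. Check coupling by running the input and unbound fraction on a gel, as released NHS absorbs at 280 nm.

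Around 10 to 20 µL of beads is usually plenty per pulldown, and a little resin quenched without nanobody makes a handy background control.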